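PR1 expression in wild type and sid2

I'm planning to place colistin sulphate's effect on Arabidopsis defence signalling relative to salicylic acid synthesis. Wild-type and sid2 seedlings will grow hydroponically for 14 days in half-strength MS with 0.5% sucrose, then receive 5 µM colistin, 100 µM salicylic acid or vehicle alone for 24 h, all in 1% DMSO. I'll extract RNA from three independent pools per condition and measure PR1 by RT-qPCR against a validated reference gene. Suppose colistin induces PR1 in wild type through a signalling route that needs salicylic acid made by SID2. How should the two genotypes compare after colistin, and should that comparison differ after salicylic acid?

SID2 encodes isochorismate synthase 1, which supplies most defence-induced salicylic acid. The mutant makes little of the hormone but can still respond to it, so adding salicylic acid bypasses the defect.

Colistin disrupts membranes, so could PR1 simply reflect injury? At 5 µM, roughly 6 mg/L, it is well below the concentrations needed for general detergent action, and plant membranes lack the lipopolysaccharide that makes Gram-negative bacteria so sensitive. Substantial killing is unlikely, and both genotypes receive the same exposure. Even mild membrane stress, if it were the trigger, would still need SID2 to induce PR1 by the route you propose.

After colistin, PR1 should therefore rise strongly in wild type and stay at or near its vehicle level in sid2. After salicylic acid, that difference should largely disappear, with strong induction in both genotypes. This pattern would place colistin's action upstream of SID2-dependent salicylic acid synthesis.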